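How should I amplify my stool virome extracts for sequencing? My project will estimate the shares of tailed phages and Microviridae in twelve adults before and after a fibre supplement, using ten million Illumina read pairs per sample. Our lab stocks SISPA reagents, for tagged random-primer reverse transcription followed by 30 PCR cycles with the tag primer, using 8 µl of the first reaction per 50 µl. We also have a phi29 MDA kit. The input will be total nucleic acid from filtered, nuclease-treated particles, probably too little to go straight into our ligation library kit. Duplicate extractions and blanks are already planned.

The extract holds two quite different templates: small single-stranded circles from Microviridae and long double-stranded genomes from tailed phages. Their shares survive only if both have similar chances of becoming library molecules.

In the phi29 tube, a small circle is primed, copied round within minutes and then copied continuously, with each displaced strand attracting more primers. A linear genome gets no such advantage. Microviridae would probably be greatly inflated, and I can't rely on that cancelling between visits, because the distortion can vary with input and composition.

SISPA looks safer until I follow a tailed phage genome through it. The usual warming before reverse transcription, around 65°C, leaves most long duplex DNA closed. It then sits through the reaction largely inaccessible to the tagged primer. Meanwhile, a Microviridae circle is already open to priming, and reverse transcriptase can copy DNA. The tailed phage first melts in the PCR, where the tag primer has nothing to recognise on it.

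The 8 µl transfer does bring leftover tagged random primer, so some tagging could happen during cycling. But short random ends anneal poorly at PCR temperatures, and each product needs tags at both ends. I could get a convincing smear that substantially underrepresents tailed phages, though labs differ on whether Microviridae dominate after this kind of SISPA. Duplicate extractions would share the bias, blanks would not show it, and ten million read pairs, otherwise ample, would just measure it precisely.

Full denaturation and two rounds of Klenow extension would improve SISPA, though uneven priming and thirty cycles would remain. Concentrating the extract for ordinary ligation would lose the single-stranded genomes instead. With only 24 samples, and this ratio as the main result, different chemistry seems worth buying.

I would use a low-input library kit that attaches adapters to single-stranded DNA, shearing and heat-denaturing first and amplifying only by minimal indexing PCR. Before committing the extracts, run a known mixture of phiX174 virion DNA and lambda DNA at comparable input. If its proportions are roughly recovered, proceed; otherwise, adjust shearing and denaturation on that mixture first.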